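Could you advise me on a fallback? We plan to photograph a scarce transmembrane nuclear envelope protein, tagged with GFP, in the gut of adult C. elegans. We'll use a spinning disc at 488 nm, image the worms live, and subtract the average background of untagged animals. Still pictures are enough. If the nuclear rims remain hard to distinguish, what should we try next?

Your plan preserves the whole animal in order to read one embedded label. People often work around harsh treatments because they expect the signal to perish, when enough of it would remain. Alkali ought to spoil DNA for sequencing methods that need paired strands, yet some cleaned alkaline extracts work well, and nobody knows why. Heat is the step you might similarly dismiss, leaving real rims buried under granules that an average cannot subtract.

Try hot water before rebuilding the strain. Brief fixation at 95°C nearly removes gut autofluorescence at 488 and 561 nm, and reporters anchored in nuclear membranes generally keep their brightness and location. This is an unexplained observation from small samples, and doesn't extend to labels in the nuclear interior.

Add about 1 ml of preheated water to rinsed worms and cool promptly, testing exposures from a few seconds to a minute. Omit levamisole, which can elongate nuclei during fixation. Then image fixed and live siblings, tagged and untagged, on the same day with identical settings. Wherever granules leave a live rim visible, the fixed pattern should match it.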